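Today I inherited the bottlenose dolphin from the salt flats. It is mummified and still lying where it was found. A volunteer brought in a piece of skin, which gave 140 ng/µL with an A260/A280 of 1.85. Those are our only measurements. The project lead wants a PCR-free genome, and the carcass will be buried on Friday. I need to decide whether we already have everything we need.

Those numbers tell me the DNA is plentiful and clean, but short fragments would read just as well. This skin has had long exposure to sun and weather. The muscle underneath has been shielded, and drying slows its decay, so it may hold longer DNA. That justifies a trip before Friday.

I'll cut deep into the back, behind and below the dorsal fin, and put the bagged muscle straight into the −20 °C freezer. I won't add ethanol, since freezing tends to preserve this tissue's DNA better than ethanol on the shelf. Some preps may give almost nothing, so I want enough for several. Extra tissue ought to cover the shortfall, though that is unproven.

Not every lab finds muscle better, so I'll measure the DNA integrity number of both tissues. If muscle is more intact and I can meet the required input, I'll use it, even if it is far more dilute. Odd absorbance ratios under about 20 ng/µL won't disqualify it. A shallow run will show how much is really dolphin.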